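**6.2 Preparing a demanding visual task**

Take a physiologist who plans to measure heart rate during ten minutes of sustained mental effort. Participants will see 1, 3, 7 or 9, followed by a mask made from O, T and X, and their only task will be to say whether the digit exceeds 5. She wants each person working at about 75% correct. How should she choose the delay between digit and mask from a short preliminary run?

An ordinary staircase on pooled accuracy is the right tool. This mask does hide 1 and 7 better than 3 and 9, which matters when two judgements are compared or a claim is made about awareness. Each digit's visibility should then be modelled first. Here there is one judgement, and it serves only to keep people working hard.

She should mix the four digits equally, shorten the delay by one step after each correct answer, and lengthen it by three steps after each error. This converges near 75%. She can then average the later reversals and use that delay.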